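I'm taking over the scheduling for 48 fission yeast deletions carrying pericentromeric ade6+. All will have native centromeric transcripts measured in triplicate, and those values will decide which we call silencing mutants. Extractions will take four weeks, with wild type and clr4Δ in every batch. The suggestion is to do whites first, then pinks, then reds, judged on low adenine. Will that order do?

Week-to-week variation would be the natural objection, but each batch has its own reference strains.

Ranking assorted mutants by shade does give me pause. An indirect signal can promote the wrong candidates when other processes feed into it, and many deletions probably affect pigment independently of silencing. That is a reason for a library screen to shortlist its two best of four classes for growth without adenine and ignore colour, since the pinks are poorly enriched.

But the harm comes when the ranking decides who gets tested. All 48 of mine will be measured. A misleading pink will simply give a normal transcript level early, and a red strain with a real defect will turn up in week four. The final list is the same either way. I'll keep the suggested order and book twelve strains a week.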